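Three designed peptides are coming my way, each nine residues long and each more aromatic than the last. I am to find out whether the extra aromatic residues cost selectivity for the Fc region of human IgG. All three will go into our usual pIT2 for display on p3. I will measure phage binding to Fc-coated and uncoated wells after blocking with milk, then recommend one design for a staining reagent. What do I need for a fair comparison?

I need to avoid blaming a peptide for something its display construct contributes. Our vector places a 27-residue His/myc linker after the insert, and a hydrophobic peptide on that linker can stick to milk-blocked wells despite being selective. Ranking straight from those plates might eliminate my best design.

I will include non-displaying phage to catch general assay trouble, remembering that a low reading from them says nothing about the linker. If all three designs bind cleanly, I can rank them as they are.

If any sticks to milk well above that control, I will move all three, to keep them comparable. That means deleting the linker by inverse PCR and leaving each peptide intact, with exactly three alanines before p3. With the tags gone, I will detect using anti-phage antibody, then titrate old and new versions at matched virion numbers on both surfaces.

Reduced background with preserved binding is known for only one aromatic IgG ligand, so I must confirm it for these. If the short spacer lowers background and separates Fc from milk more clearly, I will base my recommendation on those constructs.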